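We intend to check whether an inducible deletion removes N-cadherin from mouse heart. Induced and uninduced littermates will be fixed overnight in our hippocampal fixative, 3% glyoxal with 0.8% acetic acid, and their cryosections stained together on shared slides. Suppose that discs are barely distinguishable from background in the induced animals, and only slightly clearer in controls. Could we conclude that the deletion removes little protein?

Staining variation between batches is the obvious concern, but shared slides take care of that. What remains is that both groups depend on a preparation established in another tissue. If an inherited ingredient suppresses the signal, even the positive control sits near background, leaving little room for a difference to appear.

Acetic acid can do this in mouse heart, by a mechanism nobody has identified. On the limited evidence available, your concentration sacrifices around five-sixths of N-cadherin's signal-to-noise. A thorough deletion could therefore look feeble, and you might abandon a good mouse line.

Draw no conclusion until control discs stain clearly. For heart, begin with glyoxal and PBS only, using 3.75 mL of 40% stock in a final 50 mL to give 3%. Perfuse both groups and immerse overnight at 4°C, without acid or ethanol. Confirm strong peaks in intensity profiles across the uninduced discs, and only then measure the loss in induced hearts fixed in that same acid-free solution.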